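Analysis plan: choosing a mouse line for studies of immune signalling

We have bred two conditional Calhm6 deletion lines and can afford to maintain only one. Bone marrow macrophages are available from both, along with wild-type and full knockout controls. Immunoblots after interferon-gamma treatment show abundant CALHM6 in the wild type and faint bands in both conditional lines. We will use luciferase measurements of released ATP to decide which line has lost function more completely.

The choice requires an assay that separates wild type from full knockout. Brief calcium chelation, as used for CALHM1, would make all four groups look alike. Even abundant CALHM6 gives no detectable release that way, probably because it remains inside the cell until recruited to the surface.

We will therefore collect ATP during activation. Resting macrophages, at 150,000 per well in 48-well plates, will receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together in normal calcium-containing medium. Unstimulated wells will receive only ARL 67156, which slows ATP breakdown. After three hours at 37°C without a medium change, supernatants will be read against nanomolar standards in matching medium.

For each line, residual function is its stimulated-minus-unstimulated increase, less the same increase in the full knockout. We will keep the line closer to zero, provided that wild type clearly exceeds knockout, LDH release is low and spiked ATP is recovered. These conditions rest on limited evidence, so we will confirm that the controls separate before retiring either colony.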